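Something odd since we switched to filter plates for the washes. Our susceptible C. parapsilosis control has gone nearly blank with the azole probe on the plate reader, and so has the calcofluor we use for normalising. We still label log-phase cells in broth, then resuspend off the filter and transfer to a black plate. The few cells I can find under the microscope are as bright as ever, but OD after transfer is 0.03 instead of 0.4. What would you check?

You're losing the cells, most likely because they stay on the filter. The OD has dropped by over 90%, both dyes have fallen together and the survivors are bright, so the labelling is fine.

Follow one sample through, comparing the OD of the input, filtrate and recovered suspension, and check these in order:

1. Cells are stuck on the membrane. A clear filtrate points here, and calcofluor should make a used filter glow under UV beside a dye-only well. Use gentle vacuum and stop before the wells dry. Add 200 µL of buffer, shake for five minutes, pipette ten times across the surface and transfer immediately. Adding 0.01% Tween 20 can help, once you've checked that it doesn't alter the probe signal.
2. Cells are passing through. If the filtrate contains yeast, check the pore size and look for torn membranes. Use 0.45 µm low-binding PVDF or PES, and avoid glass fibre, which traps cells.
3. Liquid is draining during resuspension. If the recovered volume is low, release the vacuum fully and blot and seal the underside first.

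Run a centrifuged sample alongside. If filter recovery stays below about 80%, go back to spinning, using V-bottom plates at 2,000 g for three minutes. Don't normalise the affected runs, since you'd be dividing one near-blank reading by another.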